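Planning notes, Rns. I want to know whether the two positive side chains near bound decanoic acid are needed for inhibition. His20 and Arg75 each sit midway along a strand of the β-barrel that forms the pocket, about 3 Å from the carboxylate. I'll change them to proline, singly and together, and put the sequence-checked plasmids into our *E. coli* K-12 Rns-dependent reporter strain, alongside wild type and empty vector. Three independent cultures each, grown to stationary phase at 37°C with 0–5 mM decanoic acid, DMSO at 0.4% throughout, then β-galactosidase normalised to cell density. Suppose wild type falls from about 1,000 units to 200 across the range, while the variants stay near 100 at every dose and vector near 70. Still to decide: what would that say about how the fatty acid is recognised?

A variant can reveal loss of inhibition only if it retains activity to inhibit. Subtracting the vector background, wild type falls from about 930 units to 130, whereas the variants give about 30 even without decanoic acid. That is roughly 3% of normal activity, and less than maximally treated wild type. A variant that had lost only fatty acid recognition should stay near 1,000 units throughout.

The choice of proline is the likely cause. Proline lacks the backbone amide hydrogen used in strand pairing, and its ring restricts the backbone to angles poorly suited to a β-strand. Placed midway along a barrel strand, it will probably disrupt folding and promote degradation or aggregation. Such damage could easily account for the whole loss, and sequence checking would not detect it. The variants might instead be folded but locked in an inactive state, although this is much less likely for two separate mid-strand prolines.

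The result would therefore say essentially nothing about how decanoic acid is recognised. It would show that Rns does not tolerate proline at these positions, leaving the roles of the side chains untested. Better substitutions are H20A, R75A and the double, perhaps with glutamine or methionine as closer size matches. Soluble protein levels should be checked by immunoblot, and substantial untreated reporter activity confirmed before interpreting the titration. An active variant that resists decanoic acid would implicate that side chain in inhibition, and a direct binding assay could then distinguish lost binding from lost coupling.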